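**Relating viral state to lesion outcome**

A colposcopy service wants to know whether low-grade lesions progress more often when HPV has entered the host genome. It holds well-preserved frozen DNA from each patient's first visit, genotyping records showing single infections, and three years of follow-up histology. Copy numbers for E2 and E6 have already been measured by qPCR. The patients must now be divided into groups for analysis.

The customary grouping uses E2/E6, but a short E2 target registers only disruptions within itself. Roughly a quarter of patients with integration may land in the episomal group, blurring any difference in progression.

Before comparing outcomes, quantify five adjoining 1–2 kb amplicons stretching from E1 to the end of L1. Divide each count by that of an equally long E6/E7 product. Assign a patient to the integration group if any ratio is 0.9 or less, checking this threshold against intact controls. Most missed integrations are recovered, with little loss of specificity.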